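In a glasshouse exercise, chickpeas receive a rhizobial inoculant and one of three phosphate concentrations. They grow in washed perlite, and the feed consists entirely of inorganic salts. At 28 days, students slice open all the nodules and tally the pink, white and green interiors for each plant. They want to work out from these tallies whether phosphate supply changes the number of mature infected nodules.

The estimator follows from the ways a pink centre can arise. Rhizobia colonise a developing nodule, and as it matures its infected tissue accumulates leghaemoglobin. Let M be the number of these mature, pink nodules on a plant.

A second route exists when chickpeas are supplied with a cytokinin such as benzylaminopurine. They may develop pseudonodules that turn pink with age despite lacking rhizobia. Calling their number P gives

pink tally = M + P.

Where cytokinin has been applied, colour cannot separate the terms, and infection must be read from cells in stained sections. This feed contains only inorganic salts, so there is no applied cytokinin to generate P. The expression reduces to

pink tally = M.

The students can therefore use their existing data. For each phosphate concentration, they should sum the pink nodules and divide by the number of plants, then compare the groups with independently treated pots as replicates. White and green nodules should be reported separately, as they may be immature, ineffective or senescent. The outcome describes nodule numbers, and a fixation rate would require its own measurement.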